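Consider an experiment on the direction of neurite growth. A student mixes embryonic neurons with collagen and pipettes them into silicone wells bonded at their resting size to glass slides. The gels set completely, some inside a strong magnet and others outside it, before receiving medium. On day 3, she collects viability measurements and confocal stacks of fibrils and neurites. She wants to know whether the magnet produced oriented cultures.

Data like these arise because collagen fibrils can orient in a strong magnetic field as they assemble, and growing neurites tend to follow them. Each optical section supplies angles for both structures.

Letting the gel set first is hazardous when alignment depends on releasing a pre-stretched mould. The recoil compresses a finished network and can kill most embedded neurons within three days, despite a reassuring stain at two hours. Those moulds should be released as fibrils first appear, at about five minutes at room temperature. Here, however, the wells are fixed to glass at their resting size. There is no stored strain to release, so complete setting is appropriate and the analysis proceeds normally.

The student should measure each angle θ from the intended alignment direction at several depths, then average cos(2θ) separately for fibrils and neurites in each gel. Zero means no net alignment, and one means perfect alignment. She can then compare scores and day 3 viability between the two groups, treating independent cell preparations as replicates.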